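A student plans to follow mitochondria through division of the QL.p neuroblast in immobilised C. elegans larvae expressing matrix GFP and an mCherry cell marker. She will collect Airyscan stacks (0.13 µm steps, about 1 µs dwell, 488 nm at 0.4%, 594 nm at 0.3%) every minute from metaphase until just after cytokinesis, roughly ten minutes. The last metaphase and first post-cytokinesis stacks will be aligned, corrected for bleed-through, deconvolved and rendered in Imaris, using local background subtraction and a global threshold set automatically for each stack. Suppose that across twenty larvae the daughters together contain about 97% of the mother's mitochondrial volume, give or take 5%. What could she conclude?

I first wonder what the light does besides making the image. About eleven finely spaced stacks will bleach some GFP, and dimmer mitochondria could render smaller. But the laser settings are low, the dwell is short, and the threshold is recalculated for each stack, so uniform fading should largely cancel. Bleaching could plausibly account for a few percent. To conceal a substantial gain in volume, it would need to be severe and also happen to match that gain across twenty larvae. Light or immobilisation could also stress the cell, but completing division in about ten minutes argues against serious injury.

Next I consider what the processing does. Mitochondria are near the resolution limit, so their rendered volumes depend on blur and threshold, and fragmentation could change the apparent volume without changing the amount of material. An automatic threshold might also shift between stacks. However, I am comparing the same mitochondria, with the same label and optics, at nearly the same depth and only minutes apart, so most of the size bias is shared. I would expect errors of a few percent in the summed volume, although they could be proportionally larger for the small daughter alone.

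Finally, I ask whether GFP could keep reporting mitochondria that had been sent for degradation. It could briefly, but ten minutes leaves little time for substantial degradation or new growth, so conservation is also what I would expect biologically.

I think she can conclude that mitochondrial volume is essentially conserved through QL.p division, and that her method accounts for nearly all of it in the two daughters. The 3% shortfall is too small to distinguish from measurement bias and should not be read as mitochondrial destruction. The result supports treating the daughters' contents as a partition of the mother's pool, while the evenness of that partition requires each daughter's mitochondrial and cell volumes.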